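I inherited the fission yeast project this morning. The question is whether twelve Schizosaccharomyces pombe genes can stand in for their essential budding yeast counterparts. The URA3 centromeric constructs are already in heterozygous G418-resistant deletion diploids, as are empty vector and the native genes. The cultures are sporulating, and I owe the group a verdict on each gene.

The natural first move is to plate on Magic Marker and reject whatever resembles empty vector. That could cost me a third of the real replacements, since even native rescue gets missed. I will plate, then dissect tetrads from every negative or doubtful strain with both controls, allowing a week on rich medium. Small colonies and third survivors count if they recur, resist G418, grow without uracil, and fail on 5-FOA. That fraction is shaky and findings elsewhere vary, so I will check how often dissection overturns my plates.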